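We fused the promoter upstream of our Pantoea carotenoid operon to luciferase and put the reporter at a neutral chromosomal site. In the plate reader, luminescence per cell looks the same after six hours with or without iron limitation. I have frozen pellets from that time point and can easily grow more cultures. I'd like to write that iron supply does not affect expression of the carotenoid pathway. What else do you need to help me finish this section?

That sentence would declare a whole pathway unresponsive on the strength of one promoter at one moment. Your reporter cannot see internal promoters, premature termination or differences in decay along the native RNA. Individual carotenoid transcripts could be climbing or dropping while the light output stays level.

Use RNA-seq to obtain counts for each crt gene, starting with your pellets. Then follow replicate limited and replete cultures through iron withdrawal and resupply, harvesting at matched times. Measure carotenoid per cell and an iron-stress indicator, such as siderophore output, in those same samples, allowing for pigment to lag.

Plot each gene's log2 fold change and interval over time without summing across the operon. Test disagreement through interactions involving gene and treatment, accounting for shared cultures and RNA samples, and verify surprises by qPCR. If genes differ, say which follow the pigment. Conclude that iron has no effect only if every interval rules out a change that matters.

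For now, write that you detected no change in this reporter at six hours.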